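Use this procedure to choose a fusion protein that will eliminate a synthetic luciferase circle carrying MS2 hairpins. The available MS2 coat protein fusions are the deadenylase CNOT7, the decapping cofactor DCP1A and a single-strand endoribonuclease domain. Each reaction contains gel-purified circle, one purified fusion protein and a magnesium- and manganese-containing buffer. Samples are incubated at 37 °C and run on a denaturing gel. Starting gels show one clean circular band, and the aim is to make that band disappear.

The circular band fades when something in the tube cuts the RNA backbone. In mammalian cells, tethered CNOT7 or DCP1A can strongly repress a circle despite its lack of ends, possibly by recruiting other factors, so catalytic function is a poor guide there. These reactions contain only purified protein and RNA. There is no machinery to recruit and no translation to repress, so choosing by substrate is correct.

1. Select the endoribonuclease fusion, because it can cut internally. CNOT7 needs a free 3′ end, and DCP1A is not a nuclease.
2. Titrate the fusion against a fixed amount of circle and take timed samples, to find conditions that give complete cleavage.
3. Stop each sample with EDTA and denaturing loading buffer, so that cutting does not continue.
4. Run buffer-only and coat-protein-only controls to reveal background nicking, and a hairpin-free circle to test targeting.
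5. Divide the circular band's intensity by its starting intensity to obtain the fraction intact. Expect a single cut to give full-length linear RNA and further cuts to give fragments.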